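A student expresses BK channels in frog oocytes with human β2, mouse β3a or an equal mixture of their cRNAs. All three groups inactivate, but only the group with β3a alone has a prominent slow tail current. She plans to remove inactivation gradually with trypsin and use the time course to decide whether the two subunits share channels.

Such currents arise from channels with up to four β subunits, each supplying an inactivation domain. Coinjected subunits compete for those positions, so recordings reflect what was incorporated.

**1. Does the missing tail mean that her β3a is defective or too slow?**

No. It works alone and inactivates two to three times faster than β2. Under competition, however, β2 has an unexplained advantage of about fourfold or more.

**2. What should she inject next?**

She should keep β2 roughly equimolar with α and supply 4-, 8-, 12- and 24-fold more β3a, so that both contribute visibly. Stocks and oocyte batch must stay constant.

**3. How should those doses enter her models?**

Raw proportions understate β2, so she should use p = sQ2/(sQ2 + Q3), with doses Q and β2 advantage s. Single-subunit digestions give the surviving domain fractions, a = exp(−t/τ2) and b = exp(−t/τ3). Fractional current recovery is [1 − pa − (1 − p)b]^4 for random mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. She should fit each with one s shared across all doses, then compare residuals.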